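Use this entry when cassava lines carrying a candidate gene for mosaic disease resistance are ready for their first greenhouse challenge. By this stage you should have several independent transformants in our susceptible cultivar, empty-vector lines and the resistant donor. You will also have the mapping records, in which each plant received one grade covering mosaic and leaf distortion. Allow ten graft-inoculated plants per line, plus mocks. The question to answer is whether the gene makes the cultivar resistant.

1. Replace the mapping grade with separate scores for mosaic and distortion, each from 1 (absent) to 5 (severe throughout). Never total them or keep only the higher one. A single gene can reduce virus tenfold or more and leave one symptom intact, which would dominate a shared grade.

2. Score blind against each line's mocks on several dates, paced by disease in the controls, because differences can disappear with time.

3. Test each symptom against empty-vector plants by Mann–Whitney, with correction for multiple comparisons. Do not require the donor's health, since one gene may supply only part of it.

4. Run qPCR on young leaves and divide control load by line load. Check which symptom follows load, because evidence for this split is too thin to predict that in cassava.

5. Repeat with the informative symptom specified beforehand, so that you do not mistake a chance difference for an effect.

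6. Record resistance when independent lines again have less virus and at least one milder symptom. Describe any remaining symptom as incomplete protection. Improvement at unchanged load points to tolerance.

7. Check the splice isoform and protein before accepting a negative, because a transcribed construct can still be inactive.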